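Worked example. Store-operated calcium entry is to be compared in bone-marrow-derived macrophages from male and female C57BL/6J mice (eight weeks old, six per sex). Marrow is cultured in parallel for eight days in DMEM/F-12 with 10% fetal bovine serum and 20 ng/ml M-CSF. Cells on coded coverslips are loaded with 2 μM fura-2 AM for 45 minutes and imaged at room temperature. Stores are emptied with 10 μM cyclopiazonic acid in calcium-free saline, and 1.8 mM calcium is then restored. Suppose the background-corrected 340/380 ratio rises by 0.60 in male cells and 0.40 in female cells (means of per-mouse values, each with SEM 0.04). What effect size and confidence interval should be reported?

The mouse is the experimental unit, and the quoted errors already describe variation between mice. The difference is 0.60 − 0.40 = 0.20 ratio units, with a standard error of √(0.04² + 0.04²) = 0.057. For independent groups of six, there are 10 degrees of freedom and the critical t is 2.23, giving a margin of 0.126.

One concern is that the sexes might load fura-2 differently. Ratioing largely cancels dye concentration and cell thickness, so explaining a 50% larger response would require a substantial sex difference in dye buffering, compartmentalisation or hydrolysis. Parallel culture and identical loading make that unlikely.

Another is that the ratio is not linear in calcium. With similar baselines and the same optics, this affects the apparent size of the difference but preserves its direction. The result should therefore stay in ratio units. It describes the net cytosolic rise, which reflects both entry and clearance, and does not mean 50% more calcium influx.

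The report should state that the rise on calcium readdition was greater in male-derived macrophages by 0.20 ratio units (95% confidence interval 0.07 to 0.33; t(10) = 3.54, p ≈ 0.005; six mice per sex). If a standardised effect is wanted, the pooled standard deviation is 0.04 × √6 = 0.098, giving Cohen's d of about 2.0, or Hedges' g of about 1.9.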